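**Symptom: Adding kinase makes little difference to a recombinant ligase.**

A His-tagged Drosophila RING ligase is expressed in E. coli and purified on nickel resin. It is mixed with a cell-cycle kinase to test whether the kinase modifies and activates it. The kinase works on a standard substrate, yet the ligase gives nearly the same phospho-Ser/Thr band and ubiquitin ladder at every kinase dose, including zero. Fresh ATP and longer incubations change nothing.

**Possible cause.** The ligase may have been phosphorylated inside E. coli, which has Ser/Thr kinases of its own. Extra kinase cannot fill occupied sites or switch on an enzyme that is already on. The evidence for this is limited and its frequency is unknown, so diagnose it directly.

**Remedy.** Unless intact mass spectrometry shows unmodified protein, start with these conditions.

1. Dialyze into 20 mM MOPS pH 7.5 and 1 mM DTT, using 1,000 volumes and enough salt to maintain solubility. Set aside an untreated aliquot.
2. Treat with lambda phosphatase in its buffer plus 1 mM MnCl₂ at 30°C for two hours. Increase the dose until the signal levels off. Process a mock aliquot identically without enzyme.
3. Repurify to remove the phosphatase, making sure it does not share the ligase's tag. Alternatively, put orthovanadate in every sample after testing its effect on the later reactions. Avoid EDTA and heating, which disrupt zinc-binding domains.
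4. Rephosphorylate some treated ligase at 30°C for one hour in 50 mM HEPES pH 7.9, 1 mM DTT, 0.2 mM ATP and 10 mM MnCl₂ or the kinase's preferred metal. Run a kinase-dead reaction too.
5. Blot the untreated, mock, dephosphorylated and rephosphorylated aliquots together, and calculate phospho-signal divided by His signal. Test equal amounts for activity, and rule out ubiquitinated kinase as a source of the ladder.

**Reading the outcome.**

- If both readouts decline and active kinase restores them, phosphorylation probably supports activity.
- If activity declines without rescue, damage remains possible, so inspect the mock.
- If activity remains after confirmed phosphate removal, this assay does not require phosphorylation.
- If the band persists, investigate antibody specificity and site accessibility.

Before reporting an absolute requirement, identify the sites by mass spectrometry and mutate them. Test regulation in flies separately.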